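Anything fastened to a molecule brings its own bulk and charge, which may add contacts or spoil existing ones while routine checks look normal.

A light-activated probe for finding a compound's RNA partners illustrates the first outcome. With a capture tag preinstalled, it still recovers its target, but extra background can bury that target in sequencing. The tag or linker probably clings weakly to RNA.

Yeast may illustrate the second. Strains tagged on either Arg2 or Arg5,6 make enough arginine, whereas a strain tagged on both can need it supplied. Each tag possibly loosens a shared enzyme assembly. In both examples, a reassuring check misses the tag's effect.

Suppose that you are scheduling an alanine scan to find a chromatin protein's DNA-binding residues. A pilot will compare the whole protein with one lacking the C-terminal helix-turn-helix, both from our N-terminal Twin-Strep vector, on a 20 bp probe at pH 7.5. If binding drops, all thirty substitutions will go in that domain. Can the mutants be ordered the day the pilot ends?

That order would rest on a protein altered twice, with all the damage credited to one alteration. The yeast case is the closer match, with your deletion as the second insult. A tag can leave the whole protein binding well yet handicap the truncation, probably by obstructing a remaining DNA-binding surface. The domain then looks indispensable, and your scan misses residues elsewhere. Using one vector for both gives no protection, so schedule these steps before ordering.

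1. Prepare both proteins with the tag cleaved and removed, or with it at each end in turn.
2. Titrate every version against 20, 40 and 60 bp probes, since length alone can overturn the result.
3. Divide the truncated protein's dissociation constant by the whole protein's. If this ratio changes with tagging beyond replicate error, the tag is interfering.
4. Allocate substitutions using all three lengths, trusting untagged ratios first.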